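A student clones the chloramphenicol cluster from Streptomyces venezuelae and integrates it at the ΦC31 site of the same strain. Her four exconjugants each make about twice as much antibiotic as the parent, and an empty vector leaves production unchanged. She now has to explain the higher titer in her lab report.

Does the doubling show that dosage was limiting?

It does not. The added cluster also occupies a different chromosomal position, which alone can sometimes account for the entire gain.

Which strain would separate the explanations?

She needs one with the native cluster deleted and a single copy at the ΦC31 site, fermented alongside the others.

How should she interpret its titer?

Matching the empty-vector strain supports dosage, matching the two-copy strain shows that relocation suffices, and falling between suggests both. Other labs' outcomes are mixed, so she must check her own strain.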